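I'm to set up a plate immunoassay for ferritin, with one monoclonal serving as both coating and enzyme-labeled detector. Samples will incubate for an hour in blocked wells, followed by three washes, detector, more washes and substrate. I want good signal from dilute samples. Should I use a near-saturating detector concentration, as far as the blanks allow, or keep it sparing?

Both reagents want the same sites, and when sites are limited, more of one taker leaves fewer for the other. I'm reminded of gels grown on electrodes, where live bacteria probably consume the oxidant needed to crosslink the polymer. On lateral flow strips using a single monoclonal, extra antibody per gold particle or extra conjugate can weaken the line, apparently by covering antigen before it is captured. Labs differ on this, so on a strip I'd titrate both.

But that requires the detector to reach antigen that is still free. In my wells, capture is finished and unbound ferritin washed away before any detector arrives. It can't get in first.

I'll go near saturation. I'll run the ordinary detector dilution series and take the concentration at which signal levels off while blanks stay low.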